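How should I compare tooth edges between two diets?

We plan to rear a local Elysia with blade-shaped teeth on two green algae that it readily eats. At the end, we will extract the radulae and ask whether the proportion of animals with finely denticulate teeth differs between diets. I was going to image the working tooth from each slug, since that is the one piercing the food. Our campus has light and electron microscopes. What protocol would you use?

Sacoglossan teeth form in the ascending limb, move into the working position and then pass into the descending limb. Each radula is therefore a series of teeth of different ages, and your image would sample just one. In Elysia aowthai, that series can include both smooth and finely denticulate edges. On the little material available, an older tooth can show denticles while the working tooth looks smooth. Your plan could thus label a slug smooth even though it makes denticles. Mixed radulae aren't established for other species or diets, so check both of your groups.

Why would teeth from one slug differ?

Nobody knows. Use might wear denticles off, and older teeth do sometimes look smoother, but simple smoothing with age doesn't explain an old tooth having them when the working tooth lacks them. Teeth might instead form differently. Angle, debris or preparation damage could also hide denticles. The procedure is the same in each case.

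1. Choose scanning electron microscopy, since these denticles are difficult or impossible to resolve by light. Drying, gold coating and viewing at 15 kV works.
2. Start with a picture of the entire radula, and log positions from the working tooth.
3. Check that tooth against the descending ones.
4. If none shows denticles, examine all the clean, intact edges visible in both limbs and report how much you saw. Don't rely on ascending teeth alone, because denticles reportedly occur irregularly.
5. If both states appear, document each with images and positions.

Should you find mixtures, avoid using denticulation alone to tell your species from its relatives, and bring in tooth tips, pericardium, dorsal sinuses and DNA. That applies regardless if it belongs to the E. japonica complex.

For your diet comparison, classify each slug as denticulate, mixed or smooth throughout the examined edges, and compare those proportions.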